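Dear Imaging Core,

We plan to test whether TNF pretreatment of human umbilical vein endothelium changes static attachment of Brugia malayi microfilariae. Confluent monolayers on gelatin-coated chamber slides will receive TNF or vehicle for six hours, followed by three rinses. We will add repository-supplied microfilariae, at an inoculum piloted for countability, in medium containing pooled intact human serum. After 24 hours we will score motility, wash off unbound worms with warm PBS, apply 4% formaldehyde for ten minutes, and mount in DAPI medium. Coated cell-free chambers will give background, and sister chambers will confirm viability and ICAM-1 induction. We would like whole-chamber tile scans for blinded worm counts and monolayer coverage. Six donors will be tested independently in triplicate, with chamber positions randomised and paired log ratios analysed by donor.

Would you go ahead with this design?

The timing deserves our first look, because TNF is removed a full day before we count. E-selectin will largely have faded by then, but ICAM-1 generally stays elevated much longer, and the worms meet the endothelium while it is strongly activated. We could miss a brief, reversible interaction, but the question is whether pretreatment changes attachment in a static culture, and this endpoint addresses that. The three rinses also make a direct effect of residual TNF on the worms unlikely.

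Next, should we worry about intact serum? Active complement can deposit on the microfilarial sheath, but that also happens in blood and may help the worms attach, so heat inactivation could remove part of the interaction we want to measure. Human endothelium carries regulators against human complement, and both arms receive the same pool. Motility scores and sister-chamber viability would reveal substantial harm to either partner.

A more direct route to a false result is that TNF can open gaps in the monolayer, letting worms lodge on exposed gelatin, or loosen cells so that they wash away with their worms. The coated cell-free chambers tell us how sticky that surface is, and measuring coverage in the counted chambers shows whether attachment tracks cell loss. Whole-chamber scans handle worms collecting at edges, while randomised positions keep uneven washing from consistently favouring one treatment.

Finally, we need the worms to remain countable. Ten minutes of formaldehyde is light fixation for a sheathed nematode, but we only need to retain and recognise it. Unbound worms are removed before fixation, so we are unlikely to fix settled bystanders in place. Their length and dense column of small nuclei distinguish microfilariae from endothelial nuclei, and the piloted inoculum limits overlap.

I would go ahead with the design as written. I am reasonably confident that the remaining risk of a misleading result is low for the stated question of static attachment after TNF pretreatment.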